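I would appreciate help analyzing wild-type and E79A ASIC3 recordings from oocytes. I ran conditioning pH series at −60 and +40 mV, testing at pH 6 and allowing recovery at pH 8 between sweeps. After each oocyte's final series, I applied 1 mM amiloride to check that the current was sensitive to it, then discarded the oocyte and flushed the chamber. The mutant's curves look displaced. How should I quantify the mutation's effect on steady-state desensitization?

A quick midpoint subtraction would confuse mutation and drug effects if amiloride had been present during conditioning. The drug shifts wild-type desensitization strongly at negative voltage and barely at positive voltage, and E79A can remove that response without necessarily changing binding. Your amiloride arrived only after the curves were complete, however, so it cannot have shaped them. The standard comparison is valid.

Normalize each test peak to that oocyte's response after conditioning at pH 8, at the same voltage, and omit the final drug sweeps. Fit each series to 1/[1 + 10^(n(pH50 − pH))], allowing both midpoint and slope to vary. Make sure the pH range reaches both plateaus for the mutant, since its midpoint may move by half a unit or more.

At each voltage, report the mutant-minus-wild-type midpoint with a confidence interval, treating oocytes as the replicates and comparing groups recorded in the same calcium. You can describe that difference as the mutation's effect on desensitization. There is no need to characterize amiloride across voltages for this question.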